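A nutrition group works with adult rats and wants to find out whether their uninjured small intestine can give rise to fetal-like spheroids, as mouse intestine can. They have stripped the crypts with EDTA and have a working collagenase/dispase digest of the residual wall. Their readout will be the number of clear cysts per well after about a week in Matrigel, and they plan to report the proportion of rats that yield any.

A cyst is counted only if a capable cell is present and also starts growing. Approximately, expected cysts = capable cells seeded × probability of starting. An empty well cannot tell you which term was small.

In adult mouse wall digests, seeding strongly affects the outcome. Cells mixed into gel give spheroids from only around a third of animals, while cells that first attach on its surface do so from nearly all. Spreading may awaken quiescent cells by mimicking injury, although that is unproven.

It follows that attachment should precede enclosure. Set 150–200 µL Matrigel per well of a 24-well plate. Add washed cells in 250 µL liquid EGF/Noggin/R-spondin medium and allow one hour at 37°C in 5% CO2. Remove the liquid gently, overlay 100–150 µL Matrigel, and let it set. Feed 500 µL of that medium with 10 µM Y-27632 for 48 hours, then basal medium every other day.

The benefit is not established in rats, so divide each digest equally between this format and domes. Confirm that any cysts persist without mesenchyme or growth factors.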